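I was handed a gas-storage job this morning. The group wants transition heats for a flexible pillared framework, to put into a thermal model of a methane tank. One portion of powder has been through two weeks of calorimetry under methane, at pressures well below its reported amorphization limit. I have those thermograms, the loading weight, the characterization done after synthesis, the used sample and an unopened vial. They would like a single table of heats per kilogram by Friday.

First I need to remeasure the used sample as though it were an unknown, with a broad ambient-pressure scan and quantitative diffraction on both sides of any transition. Methane can enter these pores, so the amorphization limit does not reassure me. A penetrating gas can leave a transition displaced by tens of kelvin within hours, with much of the powder inactive and some converted to a dense phase. Simply dividing by the loading weight could blend several different materials into one table.

That behavior is known for ZIF-4 in nitrogen, and I cannot assume it carries over. I will give portions from the unopened vial increasingly long methane exposures and remeasure until the results settle. If neither they nor the used sample have changed, the original characterization stands.

Otherwise, I will use the exposed powder as my reference and calculate f = 1 − w(dense) − w(untransformed) from fractions of total mass. My table will list both ΔS(total) and ΔS(total)/f. The tank model gets TΔS(total), because the tank holds the inactive powder too.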